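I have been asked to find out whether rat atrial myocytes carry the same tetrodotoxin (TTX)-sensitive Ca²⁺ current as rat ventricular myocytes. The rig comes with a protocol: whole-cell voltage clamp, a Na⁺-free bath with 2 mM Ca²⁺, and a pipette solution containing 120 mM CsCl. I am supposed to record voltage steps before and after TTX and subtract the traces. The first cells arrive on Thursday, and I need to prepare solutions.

The CsCl has to go. Cs⁺ slightly permeates cardiac Na⁺ channels, and in this bath its efflux can outweigh Ca²⁺ entry. TTX blocks both flows, so my subtraction would give inward Ca²⁺ current plus outward Cs⁺ current. I could call the current absent in one chamber when it was merely smaller. K⁺ would mislead me too.

For both chambers, I will use 150 mM impermeant N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl. I am extrapolating from limited mouse evidence, so I will check for masking by also recording some cells with Cs⁺.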